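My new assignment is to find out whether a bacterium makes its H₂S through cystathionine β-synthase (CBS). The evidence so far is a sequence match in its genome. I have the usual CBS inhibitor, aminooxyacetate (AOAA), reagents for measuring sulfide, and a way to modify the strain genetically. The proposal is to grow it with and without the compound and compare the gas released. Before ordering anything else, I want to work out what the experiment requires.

The weak link is the sequence match. The cysteine synthases CysK and CysM look like CBS, yet they normally consume sulfide by joining it to O-acetylserine. They also share its cofactor, pyridoxal phosphate, and AOAA inhibits many enzymes that use it. Since I measure production minus consumption and other losses, I can't assume the only outcomes are a drop or no change.

In Shewanella oneidensis MR-1, whose CBS homologs are annotated as cysteine synthases, 50 μM AOAA raises H₂S release in aerobic LB at 30°C. Deleting cysK also raises it substantially, and putting the gene back reverses that. Blocked consumption by CysK is the likely cause of the drug's effect. The rise isn't established for other bacteria or conditions, so I'll design for both directions.

First, I'll read the annotation of my match. If it says cysteine synthase, I have particular reason to leave the direction open. A decrease would be a reasonable expectation if a true CBS were known to supply the sulfide, but I have only homology.

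Second, I'll grow cultures side by side in the usual medium, with and without AOAA, taking 50 μM as my starting point.

Third, I'll measure H₂S with lead acetate strips or methylene blue and divide by cell density. I need the signal below saturation, because a control that already fills the scale would make an increase look like no effect.

Fourth, I'll repeat the comparison. A rise that reproduces is a result, and I won't discard it as a bad batch of inhibitor.

Fifth, I can interpret such a rise by measuring wild type alongside deletion and complemented strains for suspected consumers. If deletion lifts H₂S and complementation brings it back, that gene limits net release. This still doesn't name AOAA's target.

I'll report the inhibitor response as a net effect and put cysK at the top of my deletion list.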